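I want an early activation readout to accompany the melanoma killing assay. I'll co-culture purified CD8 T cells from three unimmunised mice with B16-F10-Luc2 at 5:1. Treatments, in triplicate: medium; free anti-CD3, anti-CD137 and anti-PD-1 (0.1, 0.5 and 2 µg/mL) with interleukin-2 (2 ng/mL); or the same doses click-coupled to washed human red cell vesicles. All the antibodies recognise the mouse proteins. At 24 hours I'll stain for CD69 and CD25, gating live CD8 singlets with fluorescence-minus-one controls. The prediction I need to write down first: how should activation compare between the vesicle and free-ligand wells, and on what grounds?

Naive CD8 cells respond best when CD3 is clustered. Free anti-CD3 does this poorly in purified cultures with few Fc receptor-bearing cells, whereas a vesicle presents many copies together. CD137 and PD-1 appear mainly after activation, so anti-CD3 should drive the early difference, with clustered anti-CD137 reinforcing it later. Low-dose interleukin-2 does little until CD25 rises.

Could the human carrier itself activate the cells? That would require antigen recognition or a strong innate stimulus. Red cell vesicles carry essentially no MHC, these mice are unprimed, and few professional antigen-presenting cells remain. The rare T cells specific for human proteins or attached antibody could not noticeably shift the population in 24 hours, so the carrier should contribute little.

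I predict higher CD69 and CD25, in both percentage positive and intensity, in the vesicle wells. Free ligands should give a modest rise and medium should stay near baseline. The expected order in each mouse is vesicles above free ligands above medium, chiefly because surface display crosslinks the receptors more effectively.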